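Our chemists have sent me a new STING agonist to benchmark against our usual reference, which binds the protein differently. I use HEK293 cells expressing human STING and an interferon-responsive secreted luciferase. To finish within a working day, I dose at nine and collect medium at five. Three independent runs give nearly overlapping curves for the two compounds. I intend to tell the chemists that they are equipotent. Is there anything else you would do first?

A tie at 8 hours may be gone by morning. Your signal builds up in the medium, and if one agonist acts more slowly, its EC50 may still be falling when the other's has nearly stopped. Repeating the same endpoint cannot expose that.

1. Collect complete curves at both 8 and 24 hours under matched conditions. This is the essential addition. Leave room for a 100-fold drop in EC50, and confirm that the early curves have both plateaus.

2. Calculate R = EC50_reference / EC50_new at each time, and S = EC50(8 h) / EC50(24 h) for each compound. R changes by S_new / S_reference. Test the logarithm of that factor against zero across independent runs. If it differs, sample more times to see whether R levels off.

3. Compare onset by blotting phosphorylated STING against a loading control over the first several hours. Give each compound at its own EC80, and record which readout supplied it.

If the shifts agree, tell the chemists the compounds are equipotent from 8 to 24 hours. Otherwise, send every ratio with its time, and present none as definitive.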